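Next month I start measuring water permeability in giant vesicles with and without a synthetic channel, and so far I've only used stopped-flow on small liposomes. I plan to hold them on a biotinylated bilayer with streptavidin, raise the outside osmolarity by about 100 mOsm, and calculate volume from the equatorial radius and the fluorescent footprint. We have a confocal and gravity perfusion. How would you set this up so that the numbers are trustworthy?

I'd use a smaller step and measure shape with a lipid dye. A 100 mOsm jump can drive water into the contact and open blisters, making the footprint unreliable. They push even tightly packed streptavidin aside, leaving dark holes. From 200 mOsm, that jump also removes a third of the volume, enough for a spreading vesicle to lose its equator.

Start with 200 mM sucrose inside, osmometer-matched buffer outside, and steps of 20 to 30 mOsm. Tether lightly, with about 0.1 to 0.5 mol% biotinylated lipid. Record xz sections or fast stacks every second, correct the axial scale against a spherical vesicle, and exclude any with blisters, buds or tubes. Sparse contacts can blister too.

Shrinkage takes tens of seconds for a bare vesicle of 10 µm radius, so aim for exchange within a second or two. Put a soluble dye in the incoming solution to record the actual step and reveal leaks. Fit dV/dt = −Pf × A × Vw × Δc, where A is the exposed area, Vw is 18 mL/mol, and Δc is outside minus inside osmolarity, updated as the vesicle shrinks.

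Run an isosmotic switch first, then about 20 vesicles per condition across three preparations, with a vehicle control and fixed temperature. Pf should be independent of step size, and rebounding volume suggests solute entry. If adhesion remains troublesome, use micropipette aspiration. If the channel outruns your perfusion, stopped-flow is better.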